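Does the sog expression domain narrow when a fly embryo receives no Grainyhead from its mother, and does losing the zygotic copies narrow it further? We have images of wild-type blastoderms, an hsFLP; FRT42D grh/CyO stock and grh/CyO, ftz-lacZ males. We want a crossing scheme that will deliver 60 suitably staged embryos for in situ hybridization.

A quick calculation would wrongly promise that one-sixth of the adults from a balanced ovoD cross will be usable mothers. Expect essentially none, because the common 2R ovoD chromosome is lethal over grh, probably through an unmapped insertion in that gene.

The homolog must therefore support life while revealing its own loss. FRT42D ubi-GFP does both. Germlines retaining it make fluorescent eggs, whereas recombinant grh/grh germlines make dark ones.

It follows that we cross our virgins to FRT42D ubi-GFP males, heat-shock the larvae at 37°C for one to two hours on two consecutive days, mate the non-Curly daughters to GFP-free males, and pick dark embryos before fixation. Unshocked mothers provide the all-fluorescent control.

If a pilot gives a dark fraction d and a correctly staged fraction r, screening N embryos yields N × d × r. Hence N = 60/(d × r).

Heterozygous fathers give half the embryos the balancer. If it is detected with probability p, the unstained fraction is 1 − p/2. Without maternal Grh, p may be small, inflating the apparent nulls up to twofold. Unless about half stain, validate another marker or report zygotic genotype as unknown.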